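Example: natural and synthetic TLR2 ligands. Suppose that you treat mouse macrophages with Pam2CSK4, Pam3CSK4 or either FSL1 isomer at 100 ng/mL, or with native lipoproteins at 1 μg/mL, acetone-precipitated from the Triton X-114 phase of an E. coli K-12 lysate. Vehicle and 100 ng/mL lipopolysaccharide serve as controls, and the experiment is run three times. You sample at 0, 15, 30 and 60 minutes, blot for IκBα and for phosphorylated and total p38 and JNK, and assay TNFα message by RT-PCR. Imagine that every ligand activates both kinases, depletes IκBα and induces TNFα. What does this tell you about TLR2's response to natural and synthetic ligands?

Your readouts all sit downstream of signalling that several receptors share. IκBα loss, p38 and JNK phosphorylation and TNFα transcription follow TLR4 activation just as they follow TLR2 activation, and mouse macrophages have both. Attribution therefore rests on what is in each tube.

The synthetic lipopeptides raise little concern. They are well-established TLR2 agonists made without bacteria, and accidental endotoxin would have to approach roughly 1% of their mass to supply 1 ng/mL. That is unlikely in good synthetic material.

The native preparation is different. Lipopolysaccharide is abundant in E. coli and partitions into the Triton X-114 detergent phase, which is why this detergent is used to remove endotoxin from proteins. You have kept that phase, and acetone will bring down LPS along with the protein. At 1 μg/mL, just 0.1 to 1% contamination supplies 1 to 10 ng/mL LPS, enough for a strong response, and your preparation probably contains considerably more. If its lipoproteins were completely inactive, or the cells lacked TLR2, you would still expect the same bands and TNFα induction within the hour. Neither the vehicle nor the LPS control separates these possibilities.

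You can reasonably conclude that the synthetic ligands activate NF-κB and MAP kinase signalling, consistent with their known action through TLR2. You cannot conclude that TLR2 responds similarly to the natural ligands. The lipoproteins probably do stimulate it, but their contribution is confounded by LPS acting through TLR4. To resolve this, test the preparation in TLR4-deficient macrophages, or with TAK-242, confirming that the LPS control goes silent while Pam3CSK4 still works. Then show that the remaining response disappears when TLR2 is also removed or blocked. TLR2-deficient cells alone will probably still respond strongly to this preparation.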